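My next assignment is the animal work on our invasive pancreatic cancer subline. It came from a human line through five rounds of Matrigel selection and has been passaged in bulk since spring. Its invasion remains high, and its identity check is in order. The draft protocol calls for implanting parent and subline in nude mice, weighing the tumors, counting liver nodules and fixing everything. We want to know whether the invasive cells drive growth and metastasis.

Weights and counts will tell me what the whole culture does. Nobody cloned it, so it could remain invasive while carrying plenty of parental-like cells, and those could build almost every tumor and nodule. I need the selected cells' share going in and their share of each lesion coming out. That means changing the plan to fix everything.

First, I will look for a heritable marker by comparing parent and subline with DNA-content flow cytometry and copy-number profiling. I will sort any distinct peaks and profile them separately, since a bulk profile averages them. Failing a natural marker, I will consider barcoding characterized clones.

Second, I will quantify the populations in the very batch we implant. The DNA index is the sample's G1 position divided by that of diploid human lymphocytes. Near-tetraploid G1 cells could hide under parental G2/M, so I must gate out doublets and seek their own G2/M at double the signal. I will not interpret shifts within the coefficient of variation, about 2–4%.

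Third, I will save unfixed tissue from every primary, recurrence and accessible metastasis, freezing a portion for DNA. The remainder gets minced in 0.1 M citric acid with 0.5% Tween-20, passed through 50 µm mesh and stained with DAPI.

Fourth, I will exclude mouse stroma, which peaks below human lymphocytes, and calculate each population's fraction of human tumor nuclei. Comparing those fractions with the inoculum is what decides my interpretation.

Fifth, I will check a second marker, because selected cells might lose chromosomes. Finding an amplification unique to parental-like cells would favor their outgrowth.

I will credit only the populations I recover. If tracking fails, I must say that the responsible cells are unknown. If the selected cells disappear, that will not show that invasiveness generally hinders growth, or that they cannot grow alone. I would have to purify them, recheck invasion and implant them separately to test the latter.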